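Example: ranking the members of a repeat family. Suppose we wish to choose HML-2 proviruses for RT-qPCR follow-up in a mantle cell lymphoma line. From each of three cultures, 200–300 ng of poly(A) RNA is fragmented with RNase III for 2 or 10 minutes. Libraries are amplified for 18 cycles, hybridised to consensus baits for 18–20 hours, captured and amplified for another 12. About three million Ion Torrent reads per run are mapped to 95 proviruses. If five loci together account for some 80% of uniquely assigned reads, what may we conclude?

Uniquely assigned reads contain sequence that distinguishes one provirus from its relatives, so they are a sensible basis for choosing locus-specific assays. The five leaders average about 16% of these reads each, while the other 90 average roughly 0.2%, a gap of about seventyfold.

Could culture batch or fragmentation time have picked the winners? Longer digestion shortens the inserts and leaves fewer reads uniquely assignable, particularly among very similar proviruses. However, every locus in a library receives the same treatment, and all three cultures are the same line. We would expect modest changes in relative share, enough to swap close neighbours or exchange fifth and sixth place, but far too small to replace the dominant group. Such swaps matter little for a shortlist that RT-qPCR will measure again.

We may conclude that a few proviruses dominate the uniquely assignable HML-2 expression in this line, and these five are the ones to take forward.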